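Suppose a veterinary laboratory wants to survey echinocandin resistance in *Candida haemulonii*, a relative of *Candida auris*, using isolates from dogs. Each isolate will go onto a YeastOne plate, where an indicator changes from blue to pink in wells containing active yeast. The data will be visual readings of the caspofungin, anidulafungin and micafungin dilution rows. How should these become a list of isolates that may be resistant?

Ordinarily, the MIC is the first purple or blue well. A caspofungin row with no such well needs more care. In clade I *C. auris*, about a third of *FKS1* wild types produce one, even though their reference MICs are low. The dye registers metabolism and can turn pink where growth has visibly fallen. Genuine mutants also produce fully pink rows, so color cannot separate the two.

Two steps address this in *C. auris*. First, in a fully pink caspofungin row, find the lowest concentration at which growth is roughly halved relative to the drug-free control. Record that value as an off-label growth reading. Second, read anidulafungin and micafungin by color for all isolates, treating either MIC above 0.25 mg/L as a sign of a possible mutant. Caspofungin alone can miss resistance under either endpoint.

For *C. haemulonii*, the artifact is something to check for, and neither the steps nor the threshold is established. Record both caspofungin endpoints, and confirm fully pink or flagged isolates by reference testing and sequencing before listing them as resistant.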